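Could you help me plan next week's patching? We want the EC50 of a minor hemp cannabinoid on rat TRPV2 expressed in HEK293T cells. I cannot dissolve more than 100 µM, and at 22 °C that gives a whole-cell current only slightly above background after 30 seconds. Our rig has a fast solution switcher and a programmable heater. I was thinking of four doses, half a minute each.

Timed room-temperature applications are likely to cut these responses short and distort your fit. Even sensitized channels can take minutes without leveling off. Instead, heat each cell once, without agonist, to about 60 °C at 5 °C/s, then keep it at 42 °C for the entire series. Apply 10, 30, 60 and 100 µM, letting each reach a plateau. Subtract the primed 42 °C baseline and fit a Hill curve for an apparent EC50. Evidence for this is limited, so check that your highest doses converge and that identically heated vehicle controls stay steady.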